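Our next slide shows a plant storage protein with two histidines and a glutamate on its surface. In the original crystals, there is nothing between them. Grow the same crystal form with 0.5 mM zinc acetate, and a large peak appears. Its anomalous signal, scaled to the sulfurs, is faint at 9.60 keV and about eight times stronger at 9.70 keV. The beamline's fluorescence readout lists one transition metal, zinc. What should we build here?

We should build zinc. You would hesitate if we had added a weak binder such as manganese, because stray zinc can outcompete it at these ligands, and checking only the added metal's edge would miss that. But look at what went into this drop. We supplied the tight binder ourselves, the site jumps at its edge by about the expected factor, and fluorescence offers no rival to test. So place the ion, refine its occupancy and B-factor, check the ligand distances, and report a zinc site in this crystal.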